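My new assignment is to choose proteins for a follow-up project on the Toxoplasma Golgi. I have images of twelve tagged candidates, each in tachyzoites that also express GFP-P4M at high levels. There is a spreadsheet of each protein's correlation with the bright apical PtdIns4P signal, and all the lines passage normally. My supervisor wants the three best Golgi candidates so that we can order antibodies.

Sorting the spreadsheet only works if the reference spot really is Golgi. With this much high-affinity probe, it may be an induced heap of undersized vesicles full of dense granule cargo. I could end up buying antibodies against stranded granule proteins while rejecting real Golgi residents. Normal passaging would give me no warning.

So the order waits on one question: does cargo look the same without P4M?

First, I'll stain GRA3 and the trans-Golgi protein TgSORTLR in probe-free parasites, P4M parasites and a non-binding K568A control. I'll add a single-domain GOLPH3 reporter as the gentler alternative. For each, I'll sort at least 50 vacuoles in each of three replicates into dispersed, clustered or absent granules, looking only at GRA3.

Next, I'll group the cells by total reporter brightness and find the range where cargo resembles the probe-free sample. GOLPH3 has to pass this check too. I'll keep dividing cells separate, since P4M relocates to the Golgi early in division even though the cargo cluster remains.

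Then I'll identify the original spot. Strong agreement with GRA3 and little with TgSORTLR would point to an induced cluster. I can confirm by measuring GRA3 secretion at fixed settings. With I as mean intensity and A as area, the fraction is [(I_vacuole membrane − I_parasite nucleus) × A_vacuole membrane] / [(I_whole vacuole − I_background) × A_whole vacuole]. Affected parasites should secrete roughly half as much, and super-resolution imaging should reveal unusually small vesicles.

Finally, I'll redo the ranking against TgSORTLR, using undisturbed cells for any PtdIns4P overlap, and verify the leaders without a lipid probe. A protein that concentrates apically only with bright P4M stays off the order. I can't even assign it to a normal maturation intermediate, because nobody has established that the cluster represents one.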